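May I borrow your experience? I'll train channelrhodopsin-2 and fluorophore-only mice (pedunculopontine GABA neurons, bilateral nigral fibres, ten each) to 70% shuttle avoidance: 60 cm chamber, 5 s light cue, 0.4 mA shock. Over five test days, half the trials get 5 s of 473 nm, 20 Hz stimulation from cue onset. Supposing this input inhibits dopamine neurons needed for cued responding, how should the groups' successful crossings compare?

What I notice first is that your cue is visual and the blue light comes on with it, so any leakage at the ferrules could distract the mice or act as an extra cue. Could that create the group difference? The fluorophore-only mice get the same light, and the same modest heating, so neither would explain a deficit specific to channelrhodopsin. Interleaved unstimulated trials also give each mouse its own baseline. I'm comfortable with that comparison.

Then there's timing. Stimulation covers the whole 5 s avoidance window, 20 Hz is within channelrhodopsin-2's range, and both sides are targeted. On your premise, the dopamine neurons are inhibited just when they're needed, and a 70% baseline leaves plenty of room to fall.

So I'd expect the channelrhodopsin mice to make fewer successful crossings during the cue on stimulated trials, with longer latencies and more trials ending in shock-driven escape. Their unstimulated trials should stay much nearer baseline, while controls should remain around 70%, or improve with practice, on both trial types.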